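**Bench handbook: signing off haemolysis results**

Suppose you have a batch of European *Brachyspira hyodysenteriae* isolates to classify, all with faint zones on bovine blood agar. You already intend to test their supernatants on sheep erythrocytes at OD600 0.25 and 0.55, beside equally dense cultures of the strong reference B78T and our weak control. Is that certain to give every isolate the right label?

Your plan will separate isolates that stay weak from those that start weak and reach B78T at the higher density, a difference that agar and the lower density both miss. It cannot guarantee that a match means equal activity, so finish the job as follows.

1. Hold the harvests to OD600 0.25 ± 0.05 and 0.55 ± 0.05 for all strains, because an isolate's standing against B78T can change between them.
2. Run fresh broth and 2% Triton-X controls and read at 450 nm. These mark the background and the ceiling of the assay.
3. Make one comparison with B78T per density and retain both, since each is valid for its own condition.
4. When an isolate closes the gap, dilute its supernatant and that of B78T in twofold steps. Near complete lysis, unequal samples can read alike, so judge them where lysis is partial.
5. Use one labelling convention so that batches are comparable. Enter an isolate as weak if it stays low or its match fails on dilution. If the match survives, enter it as strong with a weak/strong flag.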